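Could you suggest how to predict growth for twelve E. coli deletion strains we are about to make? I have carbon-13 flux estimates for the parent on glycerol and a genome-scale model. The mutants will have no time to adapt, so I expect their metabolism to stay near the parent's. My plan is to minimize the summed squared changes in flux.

Measure nearness by metabolite turnover instead. Doubling a reaction's coefficients leaves its chemistry intact but halves its flux and quarters its squared penalty, so notation can decide whether a strain is predicted to live. Absolute flux differences also depend on scale.

Split reversible reactions into nonnegative directions in both model and parent. For each intracellular metabolite, add up coefficient times flux over the reactions producing it. Any scaling cancels in those products. Minimize the summed absolute departures from the parent's totals, enforcing steady state, bounds and the deletion, then read off biomass flux.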